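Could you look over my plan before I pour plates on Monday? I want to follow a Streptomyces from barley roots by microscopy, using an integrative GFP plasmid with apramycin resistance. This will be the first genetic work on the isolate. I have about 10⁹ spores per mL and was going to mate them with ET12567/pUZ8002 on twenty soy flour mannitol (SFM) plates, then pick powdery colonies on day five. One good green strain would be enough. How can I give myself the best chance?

Make half those plates casein starch agar: 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, pH 7. Add 10 mM MgCl₂ to both media. An isolate can grow happily on SFM yet produce no exconjugants there, whatever else you adjust. How often this happens is unknown, so test both now.

On each agar, use S17-1 as a second donor. Unless your isolate restricts methylated DNA, it may give upwards of ten times more colonies.

Heat the spores for ten minutes at 50 °C and pregerminate for two hours at 37 °C. Mix 10⁷ and 10⁸ spores separately with 10⁷–10⁸ washed donors, including plasmid-free donor controls. After 14–20 hours at 30 °C, overlay with nalidixic acid and apramycin at doses checked against your isolate.

Wait ten days or longer, and pick the shiny, creamy colonies too. Magnesium can reversibly stop exconjugants sporulating, so restreak under selection without added magnesium or calcium. Finally, verify both junctions and loss of the empty attachment site, and check fluorescence against wild-type hyphae.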